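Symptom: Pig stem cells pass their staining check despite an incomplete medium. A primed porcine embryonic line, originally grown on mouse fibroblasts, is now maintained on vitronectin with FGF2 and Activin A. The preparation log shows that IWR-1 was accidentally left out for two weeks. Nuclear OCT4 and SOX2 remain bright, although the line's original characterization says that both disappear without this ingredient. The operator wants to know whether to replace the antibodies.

The original characterization was done on feeders, and these cells no longer have any. IWR-1 suppresses WNT signaling, and feeders are a likely, though unproven, source of WNT. Primed bovine cells need the inhibitor on feeders but can retain both markers without it for at least four passages on vitronectin with FGF2 and Activin A. Your staining may therefore be correct, and new antibodies would not explain it. Findings vary among laboratories and cannot be assumed for pigs, so check as follows.

1. Start from stocks that received complete medium, using at least two lines adapted to vitronectin. Hold the base medium, growth factors and splitting schedule constant.

2. Prepare four conditions per line: the usual IWR-1, no IWR-1, the WNT activator CHIR99021 alone, and both compounds. The bovine doses, 2.5 µM IWR-1 and 3 µM CHIR99021, are starting points.

3. Withdraw IWR-1 from cells on feeders in parallel. This should reproduce the documented loss and show that the stain can read negative.

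4. Maintain everything for four to five passages, record growth, and stain for OCT4 and SOX2 together.

5. Read the conditions as a set. If markers survive plain withdrawal, vanish with CHIR99021 and are protected by adding IWR-1, the stain and inhibitor both work. The ordinary culture simply provides too little WNT to disrupt the cells. If plain withdrawal causes loss, keep IWR-1 and investigate surviving feeders or WNT made by the cells. If nothing loses staining, check antibody specificity on differentiated cells and confirm that the CHIR99021 is active.

6. To trace a difference to the feeders, match Activin A across conditions and test feeder-conditioned medium with and without IWR-1.

7. Change the standing recipe only after confirming extended stability, normal karyotype and differentiation capacity without the inhibitor. Continue using it for derivation and on feeders.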